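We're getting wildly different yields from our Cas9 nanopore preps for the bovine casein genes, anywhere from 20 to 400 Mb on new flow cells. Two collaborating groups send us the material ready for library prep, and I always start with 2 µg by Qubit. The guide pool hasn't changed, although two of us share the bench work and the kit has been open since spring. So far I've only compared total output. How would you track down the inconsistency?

My best bet is a difference in the incoming material, since Qubit says nothing about length, purity or what kind of DNA it is. I'd work through it in this order:

1. List every run by supplier, operator, date and starting pore count. A split by supplier implicates the material, a split by person suggests handling, and a decline over time suggests reagents.
2. Align the existing reads and compare target depth, percentage on target and read length. Most Cas9 output is background, so 400 Mb may just mean incomplete dephosphorylation or shearing afterwards. If target depth is adequate throughout, there may be little to fix.
3. Ask both groups exactly what they send, including tissue, extraction method, buffer and any amplification. "Ready for library prep" could mean native genomic DNA, amplified DNA or cDNA, which behave very differently with the same guides. If any is amplified cDNA, check whether those runs had pores mostly showing adapter, since its many 3′ ends appear to ligate despite dephosphorylation. If so, block them with terminal transferase and ddGTP before the phosphatase step.
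4. Compare leftovers from good and bad runs. For genomic DNA, look for fragments mostly above 30 kb, a 260/280 near 1.8 and a 260/230 of 2.0 to 2.2. Bead-clean dirty samples and replace degraded ones. Measure the top and bottom of viscous samples too, as your 2 µg may vary considerably.
5. If that doesn't settle it, both prepare the same good DNA side by side. If you differ, compare mixing, bead drying and elution. If you both do poorly, try fresh adapter and ligase for low yield, phosphatase for high background, or guides and Cas9 for poor cutting.

For future preps, agree on one extraction method, use 3 to 5 µg where possible, and elute for 30 minutes at 37°C. Keep aliquots of one proven DNA as a control for the next bad run.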